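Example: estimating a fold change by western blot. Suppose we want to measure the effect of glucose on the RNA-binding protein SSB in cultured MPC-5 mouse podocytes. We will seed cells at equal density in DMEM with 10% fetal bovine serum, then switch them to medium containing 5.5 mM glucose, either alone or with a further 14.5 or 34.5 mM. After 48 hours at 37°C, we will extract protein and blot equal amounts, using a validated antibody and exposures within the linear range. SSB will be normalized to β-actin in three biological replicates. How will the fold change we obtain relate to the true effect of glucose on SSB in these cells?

A podocyte switched to 20 or 40 mM glucose first experiences an osmotic rise of roughly 5% or 11%. It shrinks slightly, then recovers its volume over minutes to hours as glucose and ions enter. Some osmotic signalling may persist, but this is mild stress, and SSB is an abundant RNA-processing protein whose total amount is unlikely to respond sharply. Any such contribution is also part of the effect of adding glucose, so it matters mainly if the result is attributed specifically to glucose metabolism.

Over the next two days, the control cell draws down its smaller supply. As a rough estimate, 300,000 cells consuming 0.1–0.3 pmol each per hour would use 1.5–4 µmol of the 11 µmol in 2 mL of medium. That leaves about 3.5–5 mM, so the cell remains fed. Turning the control into a starvation condition would take a considerably denser culture or less medium. At harvest, a few minutes of cold washing is too brief to change total SSB appreciably, and any movement between nucleus and cytoplasm would not affect a whole-cell extract.

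The cell may also remodel its actin in high glucose, which could shift the denominator. However, a denaturing blot measures total β-actin regardless of whether it was in filaments. Its abundance would have to fall by a third to create a false 1.5-fold increase. A smaller drift is more likely, and would be visible against a total-protein stain because equal amounts are loaded.

The measured fold change should therefore approximate the true 48-hour effect of added glucose on SSB, in both direction and size, relative to the 5.5 mM culture. Changes of around 10–20% will be hard to resolve by blotting. A claim that the effect is metabolic would additionally need controls with 14.5 and 34.5 mM mannitol.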